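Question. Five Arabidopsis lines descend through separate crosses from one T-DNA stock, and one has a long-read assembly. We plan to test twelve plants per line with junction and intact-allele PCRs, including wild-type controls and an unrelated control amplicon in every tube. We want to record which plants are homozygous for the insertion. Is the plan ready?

Model answer. A failed reaction might mimic a missing intact allele, but the controls would expose it.

The pedigree does resemble a risky one, with several relatives and only one sequence. Separately bred lines can give identical bands while differing by a large duplication beside the insertion, probably because their source was mixed. That misleads when someone attributes a phenotype to the knockout or extends one line's structure to the others.

This plan does neither. It asks whether the insertion is present and the intact allele absent, which is exactly what the two reactions test. A homozygote with duplicated neighbouring genes is still a homozygote. Run the PCRs as planned, and record plants with the junction band and no intact-allele band as homozygous.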